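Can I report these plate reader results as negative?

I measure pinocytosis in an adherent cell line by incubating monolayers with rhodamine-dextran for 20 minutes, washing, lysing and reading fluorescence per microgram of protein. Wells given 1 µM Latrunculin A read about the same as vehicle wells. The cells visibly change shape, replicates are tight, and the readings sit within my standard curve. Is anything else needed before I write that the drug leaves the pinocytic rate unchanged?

Yes, you need a much shorter pulse and a separate measurement of release. A lysate contains what entered minus what left, and fluid can leave quickly. Drosophila S2R+ cells, for instance, lose about 40% of preloaded dextran in 5 minutes. Latrunculin A cuts their entry by more than half but also slows release, letting treated cells catch up. Tight replicates and an active drug do not exclude this.

1. Most importantly, pulse for 1 minute with 1–2 mg/mL dextran. Time wells individually and stop with rapid ice-cold washes. Subtract a blank exposed to dextran on ice. If readings are faint, increase the concentration or detection sensitivity and keep the pulse short.
2. Add pulses of 3, 5 and 10 minutes. Stagger drug addition so that every well has 30 minutes of exposure, pulse included.
3. Load another set of untreated wells for about 2 hours. Wash, then add dextran-free medium containing drug or vehicle. Remove the medium and lyse wells at 0, 1, 2, 3 and 5 minutes, expressing each reading as a fraction of time zero.
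4. Take the initial fractional loss per minute as k. In a one-pool model with entry rate J, content is F(t) = (J/k)(1 − exp(−kt)), which stays within about 10% of total entry only for t < 0.2/k. If k is 0.2 per minute, that allows one minute. Shorten your pulse if needed.
5. Confirm that control uptake is roughly linear around your shortest pulse. Long loading fills slowly emptying compartments, so the chase can underestimate early recycling.
6. Plot the drug-to-vehicle ratio against pulse length. An early deficit that disappears, combined with slower release, means both directions are inhibited.

If you switch to FITC in fixed cells, neutralize endosomes with 30 mM ammonium chloride, since acid quenching resembles loss.

The evidence for this timing is limited to one cell line and single drug doses, so let your own curves decide. For now, you can claim only unchanged accumulation at 20 minutes.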